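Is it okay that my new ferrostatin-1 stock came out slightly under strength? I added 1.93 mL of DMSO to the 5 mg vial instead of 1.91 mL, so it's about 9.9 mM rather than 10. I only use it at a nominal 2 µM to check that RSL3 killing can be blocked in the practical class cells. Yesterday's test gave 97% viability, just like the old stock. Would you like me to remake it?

Yes, it's fine, and there's no need to remake it. Your nominal 2 µM is about 1.98 µM, a difference within ordinary pipetting error, and still well above what ferrostatin-1 needs to block RSL3 killing. Yesterday's 97% viability confirms that it works. Label it 9.9 mM and use it as usual.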